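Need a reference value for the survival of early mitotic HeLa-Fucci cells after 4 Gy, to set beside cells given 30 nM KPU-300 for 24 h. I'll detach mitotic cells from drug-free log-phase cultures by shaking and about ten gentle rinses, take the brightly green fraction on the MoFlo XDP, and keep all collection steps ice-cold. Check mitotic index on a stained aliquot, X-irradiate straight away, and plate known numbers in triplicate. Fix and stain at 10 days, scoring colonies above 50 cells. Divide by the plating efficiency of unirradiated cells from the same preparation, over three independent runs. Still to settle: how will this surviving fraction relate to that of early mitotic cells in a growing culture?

My first question is whether I would be irradiating the right cells. Shake-off enriches for mitosis, and the green geminin reporter is degraded from around anaphase, so the bright fraction should be mostly prophase to metaphase. Green G2 cells are more resistant and could inflate survival disproportionately, but they tend to stay attached, and the stained aliquot would reveal meaningful contamination.

Then I wonder about the cold, which depolymerises spindle microtubules. That is largely reversible after a short hold, and chilling keeps the cells from leaving mitosis before exposure. Any loss from chilling or sorting also affects the unirradiated cells and divides out. To mislead me, handling would have to change radiosensitivity itself. Cold barely alters the initial DNA breakage in an aerated suspension, and mitotic cells already defer most double-strand break repair, so I expect any interaction to be small beside the severalfold difference between mitotic and interphase survival.

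I therefore expect this surviving fraction to be a fair estimate for early mitotic cells in a growing culture, and well below that of the culture as a whole, roughly a few percent or less at 4 Gy. I would use it as the reference for KPU-300 as planned, keeping the time on ice short and matched.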